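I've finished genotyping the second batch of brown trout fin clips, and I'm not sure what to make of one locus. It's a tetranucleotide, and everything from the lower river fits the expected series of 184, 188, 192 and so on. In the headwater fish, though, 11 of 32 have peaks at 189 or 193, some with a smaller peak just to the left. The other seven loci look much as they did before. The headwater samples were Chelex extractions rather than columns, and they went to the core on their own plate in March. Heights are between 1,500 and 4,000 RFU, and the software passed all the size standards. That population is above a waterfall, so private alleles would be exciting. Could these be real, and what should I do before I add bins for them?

They could be real, but my first suspicion is an extra base added by Taq, turning 188 and 192 into 189 and 193. The smaller peaks fit that if they are one base shorter. Either A addition was more complete in this batch, or Taq added a second base while the plate waited, as it can with some primers and mixes, even at 4 °C. A real one-base indel comes next, while a plate shift is less likely with seven loci unchanged.

Before adding bins, I would do the following:

1. Check the headwater heterozygotes. A clean 184/189 fish suggests a real variant, because A addition should affect both alleles similarly. Compare unrounded sizes too, since an offset across all 32 suggests a run shift. Ask how long the plate sat unfrozen.

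2. Re-amplify four odd fish, two normal headwater fish and four lower river fish with one master mix and your usual final extension, and run them together, fresh or kept frozen. Include 1:5 dilutions of the Chelex extracts to check for inhibition. If the groups line up, even at 189 and 193, the difference was technical. To test storage, rerun aliquots held as the March plate was.

3. If the gap persists, column-extract two or three odd fish, ideally homozygotes, and Sanger sequence them with unlabelled primers alongside a lower river fish. Clone the product if you only have heterozygotes.

If sequencing confirms an indel, give the alleles their own bins. If fresh peaks are split, try 30 to 45 minutes at 60 °C, then a PIG-tailed reverse primer, and recalibrate the bins with reference fish. Both can encourage a second addition, so if only stored product shifts, freeze plates straight after cycling instead.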